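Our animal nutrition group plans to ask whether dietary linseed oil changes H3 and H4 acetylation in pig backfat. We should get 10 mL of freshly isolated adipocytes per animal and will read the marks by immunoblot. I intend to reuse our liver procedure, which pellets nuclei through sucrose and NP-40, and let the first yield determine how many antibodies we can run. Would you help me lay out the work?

A poor first yield could persuade you that the cells offer little histone when the preparation is responsible. In women's abdominal subcutaneous adipocytes, whole-cell acid extraction supplies two to three times as much protein as your route. It is around two-thirds histone on stained gels and preserves essentially all H3 and most H2B. Pig cells need a recovery check before you count on that.

1. Drain a spare batch and immediately homogenize with five Dounce strokes in 0.33 M sulfuric acid, using one packed-cell volume as a first guess.
2. Centrifuge for 10 minutes at 250 × g and aspirate the oil.
3. Recombine the sediment and aqueous phase, and rotate for 2 hours at 4°C.
4. Centrifuge cold for 60 minutes at 100,000 × g.
5. Make the supernatant 25% in trichloroacetic acid, ice it overnight, centrifuge likewise and rinse four times with ice-cold acetone.

Blot starting cells beside extract for H3, H2B and H4. Load equal cell equivalents, since equal protein would show enrichment instead of recovery. Settle the preparation from that blot before cutting your antibody panel.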